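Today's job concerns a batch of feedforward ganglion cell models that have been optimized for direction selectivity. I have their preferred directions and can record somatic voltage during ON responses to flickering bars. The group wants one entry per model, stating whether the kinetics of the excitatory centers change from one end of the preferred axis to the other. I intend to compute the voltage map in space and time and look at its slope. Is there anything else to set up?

A somatic bar-noise map shows some input differences and misses others. In models like these, differences in receptive field size, surround or inhibition leave no distinctive mark, so I would need maps of single inputs to explain where the selectivity comes from. But my entry concerns only excitatory center kinetics, and a gradient in those does appear as a tilt. The voltage map suits the job. I'll set the bars perpendicular to the preferred axis, compare response timing across positions, and report for each model whether that gradient is present.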